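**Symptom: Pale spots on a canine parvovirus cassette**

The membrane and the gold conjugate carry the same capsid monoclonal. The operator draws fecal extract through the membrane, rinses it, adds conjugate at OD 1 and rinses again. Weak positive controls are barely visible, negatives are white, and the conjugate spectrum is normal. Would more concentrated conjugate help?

Spot color requires antigen to be both captured and labeled. When a shared monoclonal meets antigen on the gold first, excess detector can cover the sites needed for capture. Here, the virus is already captured and rinsed before any gold arrives, so that cannot happen.

Increase the conjugate as usual. Try OD 2, 4 and 6 beside OD 1 at the same volume, with duplicate weak positives and negatives. Keep the darkest spot that leaves negatives white. Useful doses differ between labs, so confirm yours in fecal extract.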